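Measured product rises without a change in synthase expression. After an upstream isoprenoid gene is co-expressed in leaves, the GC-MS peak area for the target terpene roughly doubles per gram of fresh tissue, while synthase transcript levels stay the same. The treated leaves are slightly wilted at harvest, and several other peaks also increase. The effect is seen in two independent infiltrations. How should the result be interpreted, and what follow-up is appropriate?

The most likely interpretation is a real increase in precursor supply, somewhat exaggerated by water loss. Unchanged synthase transcript is what you would expect if the enzyme was limited by substrate. Wilting raises every compound per gram of fresh tissue, but a 10 to 20% loss of weight adds only 11 to 25%. The leaves would have to lose half their weight to explain a doubling.

The other peaks offer the quickest test, so identify them in the existing chromatograms. A rise confined to isoprenoids supports greater pathway flux. A similar rise in unrelated compounds, such as wax alkanes, points to water loss or extraction differences, while a few new or disproportionately large peaks may reflect stress. If the internal standard also rose, suspect solvent evaporation or injection variation.

Two infiltrations are encouraging, but both could share the same bias. I would follow up with one controlled experiment:

1. Compare synthase plus upstream gene with synthase plus GFP on opposite halves of the same leaf, using at least six plants. Keep the synthase strain and total Agrobacterium density constant, and include the upstream gene alone to reveal coeluting products.
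2. Water evenly and harvest at the same time of day, on days three and five, to try to catch the effect before wilting.
3. Take equal numbers of leaf discs and weigh them immediately. Dry a matched set to measure water content, but extract frozen discs because drying can lose terpenes.
4. Add internal standard with the extraction solvent, check that the response is linear, and report product per dry weight and leaf area.

If the increase survives these corrections, you can conclude that the gene improves product accumulation. To attribute that to its enzyme activity, test a catalytically inactive version, and check synthase protein by immunoblot if possible. Should wilting persist, halve the density of the upstream strain or use a weaker promoter.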